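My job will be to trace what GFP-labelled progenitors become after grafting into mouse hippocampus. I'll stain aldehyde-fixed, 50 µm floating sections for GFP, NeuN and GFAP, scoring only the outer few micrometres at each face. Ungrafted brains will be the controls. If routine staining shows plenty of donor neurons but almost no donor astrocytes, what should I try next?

Antibody penetration is the obvious worry, but I'll be scoring only at the surfaces.

What bothers me is inferring absence from one binding reaction in fixed material. A probe can arrive and still find its site covered, as when a sugar chain keeps an antibody off plentiful HIV envelope protein. Here fixation would probably supply the cover, and I could mistake donor astrocytes for host cells and call the graft neuron-biased.

Bright neurons don't exclude this, because GFP-containing astrocytes can stain poorly in the same section. I can only suspect it in grafts, so I'll check before changing the cells. Spare sections will get 15 minutes at 80°C in 0.1 M Tris, pH 8.0, with 50 mM glycine, before blocking. I'll compare them with unheated neighbours at identical settings. If donor astrocytes appear while heated ungrafted tissue stays blank, I'll score all fates after heating.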